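To watch rarely firing neurons, researchers supply a protein that brightens when calcium enters. In the mouse dentate gyrus, large amounts of a slow version make the cells overexcitable and can bring on seizures that occasional checks miss. A faster version at the lowest usable dose is preferred.

To watch signalling in developing fly eyes, geneticists add a reporter gene. One such reporter spares healthy eyes but worsens a partial knockdown, possibly because its regulatory DNA weakens signalling. Both tools can pass a routine health check while changing the biology under study.

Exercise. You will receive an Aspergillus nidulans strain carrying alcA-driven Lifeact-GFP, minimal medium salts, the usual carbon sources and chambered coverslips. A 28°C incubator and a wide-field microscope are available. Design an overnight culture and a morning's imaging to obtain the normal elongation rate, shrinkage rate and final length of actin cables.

Solution. The cell must make a reporter that attaches to the thing being timed, and the more it makes, the greater the risk of interference. Lifeact binds actin as the indicator binds calcium, and a normal-sized colony proves as little as a healthy control eye. The direction has to be known separately: Lifeact stabilises cables, so rates read low and lengths high.

Glycerol, the conventional choice for moderate alcA expression, already slows elongation about sixfold. Instead, grow and image in 2% threonine plus 0.01% glucose. Combining inducer with a little repressor gives less Lifeact than glycerol, and cables stay visible while regaining most of their speed. Record every 100–200 ms for 30–60 s. Calculate growth and shrinkage separately, and note length just before disassembly. Expect roughly 0.4–0.6 µm/s and 2–5 µm. If rates are nearer 0.1 µm/s, repeat with slightly more glucose.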